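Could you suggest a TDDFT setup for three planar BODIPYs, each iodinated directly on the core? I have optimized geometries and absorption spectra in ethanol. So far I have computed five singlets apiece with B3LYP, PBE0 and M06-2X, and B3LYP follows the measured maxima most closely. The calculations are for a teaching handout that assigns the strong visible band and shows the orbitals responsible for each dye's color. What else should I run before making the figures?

Choose the functional that best reproduces the bright band, which for you is B3LYP. That criterion becomes unsafe when simulating intersystem crossing in such dyes, because strong spin–orbit coupling involves high iodine lone-pair states that B3LYP places too low. Your handout needs only a spin-allowed ππ* transition, which those dark states hardly affect, so you need no larger benchmark. Use one basis, iodine pseudopotential and ethanol solvent model throughout. Identify the band by its oscillator strength, plot its natural transition orbitals, and state the remaining offset from experiment.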